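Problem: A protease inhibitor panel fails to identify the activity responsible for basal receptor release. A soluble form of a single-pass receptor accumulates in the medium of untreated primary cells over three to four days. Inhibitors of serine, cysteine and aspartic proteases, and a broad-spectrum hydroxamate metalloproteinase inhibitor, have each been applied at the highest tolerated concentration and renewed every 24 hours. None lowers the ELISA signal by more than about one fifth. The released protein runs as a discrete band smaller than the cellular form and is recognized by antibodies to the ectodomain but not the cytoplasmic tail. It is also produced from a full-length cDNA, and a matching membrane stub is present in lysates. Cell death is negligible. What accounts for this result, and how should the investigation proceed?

The likeliest explanation is a false negative with the hydroxamate. The fragment, stub and cDNA result establish cleavage, and these drugs can leave multiday basal shedding largely intact even when it depends on ADAM17, despite high doses and daily renewal. How widely this applies is uncertain, so genetic depletion should decide. A metalloproteinase, usually ADAM10 or ADAM17, remains the leading candidate.

One possible reason is that the assay measures receptor supply rather than protease activity. If cleavage is the receptor's main fate, partial inhibition simply enlarges the receptor pool until release again matches synthesis. With 90% inhibition, a tenfold larger pool restores the original rate, and a multiday total barely changes.

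The investigation should proceed as follows:

- Whatever the drugs show, remove ADAM17, ADAM10 and both by knockout or stable knockdown with two independent shRNAs. Confirm protein loss and rescue with active versus catalytically dead protein, using short collections as well as long.
- Overexpress TIMP-1, TIMP-2 and TIMP-3 separately. Inhibition by TIMP-3 alone fits ADAM17, but check for apoptosis, which TIMP-3 can cause.
- Measure initial rates. Pretreat for 30 minutes, wash, and collect with inhibitor present at intervals from 1 to 24 hours, concentrating the medium if necessary. Early inhibition that later fades supports receptor buildup.
- Measure surface and total full-length receptor. Accumulation, with a burst of release on washing out a reversible drug, indicates a block, although shedding can fall without either pool rising.
- Verify each inhibitor on a known substrate in the same medium, since a tolerated dose is not necessarily an effective one. This does not prove that it blocks the basal cleavage.
- If short collections are too faint, follow a labeled cohort by pulse-chase or surface biotinylation, which separates cleavage from resupply.

If release also resists strong, verified depletion, two alternatives remain. Proteases of different classes may substitute for one another, which inhibitor combinations can reveal. Otherwise, the enzyme may lie outside the panel's reach, because standard inhibitors cover furin-like convertases, BACE and rhomboids poorly in intact cells. Convertase and BACE inhibitors are then worth testing directly, and finding cleaved ectodomain inside the cells would point to processing before the surface.

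Should those fail, map the cleavage site by mass spectrometry, confirm it with a small deletion, and run a focused protease CRISPR screen. Read out soluble product over short collections, since screening only for increased surface receptor could miss the enzyme.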